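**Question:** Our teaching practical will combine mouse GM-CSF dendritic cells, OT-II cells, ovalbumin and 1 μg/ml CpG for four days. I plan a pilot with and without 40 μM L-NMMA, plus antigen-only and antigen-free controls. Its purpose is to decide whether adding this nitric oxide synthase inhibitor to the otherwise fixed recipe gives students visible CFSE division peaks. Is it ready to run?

**Best answer:** You are blocking a single pathway and scoring only the end result. That misleads when another pathway maintains the effect and someone takes the lack of change to mean that the first does nothing. In these cultures CpG suppresses T cells through prostaglandin E2 as well as nitric oxide, so assigning responsibility would require crossing L-NMMA with 10 μM indomethacin.

But you are asking whether one additive is enough in a fixed recipe. Prostaglandin may well keep the cells arrested, and I would expect little rescue. If so, "it isn't enough" is the correct answer, because the students' wells will contain that prostaglandin too. You are making no claim about mechanism or adjuvant quality.

Run the pilot as written, adding L-NMMA at setup, and decide from the day-four peaks.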